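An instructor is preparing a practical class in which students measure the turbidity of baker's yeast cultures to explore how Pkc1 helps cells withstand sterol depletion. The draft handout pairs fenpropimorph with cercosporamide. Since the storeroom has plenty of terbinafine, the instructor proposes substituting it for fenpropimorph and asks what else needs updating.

Growth in a mixture reflects how the compounds affect each other as well as their targets.

**1. Can the inhibitor stay unchanged?** That is risky, because sharing a pathway does not guarantee compatibility. In Candida albicans, cercosporamide enhances fenpropimorph but can fail with terbinafine, reportedly even rescuing hypersensitive mutants.

**2. What should replace it?** Use staurosporine at the highest dose sparing about 90% of growth, and compare normalized terbinafine curves with and without it. Its broad activity makes sensitization only suggestive of Pkc1.

**3. What needs piloting?** The evidence is limited and comes from another species, so recheck dose and look for protection at inhibitory terbinafine concentrations.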